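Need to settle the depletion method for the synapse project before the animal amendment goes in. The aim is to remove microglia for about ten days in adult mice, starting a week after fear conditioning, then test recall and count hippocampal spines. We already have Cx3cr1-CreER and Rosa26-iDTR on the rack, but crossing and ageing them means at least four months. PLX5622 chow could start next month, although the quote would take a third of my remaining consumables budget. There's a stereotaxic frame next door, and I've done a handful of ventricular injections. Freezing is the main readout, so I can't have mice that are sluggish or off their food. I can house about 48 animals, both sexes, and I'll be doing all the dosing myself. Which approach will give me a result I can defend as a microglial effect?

I'd use PLX5622. Cx3cr1-CreER/iDTR depletion can cause a cytokine surge and motor problems that would confound freezing, and microglia rebound within your ten days. Ventricular clodronate adds surgery and tissue injury, with poor penetration into the parenchyma.

Use 1,200 ppm in AIN-76A, with the same base diet for controls. Put everyone on control diet two weeks before conditioning, then switch half the cages on day 7, balancing for sex and freezing during training. Expect roughly 80 to 90% depletion or better after a week, so testing on day 21 gives about ten days of substantial loss. Continue the chow until perfusion. At 4 g per mouse daily, 2 to 3 kg covers you with wastage, so check that your quote isn't for much more.

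Use eight mice to confirm depletion after seven days of feeding, leaving 20 per diet, split equally by sex across several cages. That supports a main treatment comparison, but will only detect large sex differences. Mice generally eat and move normally on PLX5622, but document weight, intake and open field activity. Perfuse at a fixed interval after recall, using one hemisphere for Iba1 and P2RY12 and the other for blinded spine counts. Analyse by mouse, accounting for cage.

The main limitation is that PLX5622 also affects border macrophages and some peripheral myeloid cells, so depletion alone supports a microglial role without proving it. Showing synaptic material inside microglia in control tissue would strengthen the case. If you find an effect, your CreER line is best used for a targeted gene deletion, waiting four weeks after tamoxifen for monocytes to turn over. Border macrophages and lung interstitial macrophages also express Cx3cr1 and can outlast that wait, so check recombination in them before calling the deletion microglia-specific.

If the price is still too high, PLX3397 at around 600 ppm is often cheaper, although it also inhibits KIT and FLT3. Name both drugs in the amendment so you can switch, and request the diet now, since milling can take several weeks.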